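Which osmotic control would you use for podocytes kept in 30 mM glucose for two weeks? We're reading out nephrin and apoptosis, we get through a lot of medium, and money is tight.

Use D-mannitol, which is cheap, barely metabolized and widely accepted for podocytes. I'd run three groups:

1. Keep baseline cells in 5.5 mM glucose.
2. Give the osmotic controls 5.5 mM glucose plus 24.5 mM mannitol (4.46 g/L).
3. Bring the treated cells to 30 mM glucose in total.

Dissolve the mannitol directly in medium, filter sterilize, and feed all groups every two days. Check your base medium, since standard RPMI already contains 11 mM glucose. Mixing it equally with glucose-free RPMI gives you 5.5 mM.

Two weeks of hyperosmolarity can itself affect apoptosis and nephrin, so keep the baseline group in every run. L-glucose is far more expensive and shares D-glucose's chemical reactivity, so it may have effects beyond osmolarity. Save it for one small run alongside mannitol if you need to know whether the glucose must be metabolized.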